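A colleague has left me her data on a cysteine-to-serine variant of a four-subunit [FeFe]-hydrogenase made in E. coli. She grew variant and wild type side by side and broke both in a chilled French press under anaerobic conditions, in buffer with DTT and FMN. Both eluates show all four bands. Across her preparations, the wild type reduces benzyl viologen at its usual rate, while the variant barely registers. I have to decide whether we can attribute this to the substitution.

A complete set of bands with almost no activity would make me question the extraction if the cells had been treated with a detergent cocktail. That treatment can leave a multisubunit hydrogenase nearly dead without preventing its purification, and I would then repeat the preparation by sonication before blaming the construct.

Her cells were broken mechanically, however, with reductant and flavin present and oxygen excluded. The wild type went through the same handling and came out working normally. There was no detergent step to replace, and changing the way we break the cells would address no problem visible in these data.

I will take the ordinary reading, which is that the substitution impairs the enzyme. I will subtract the nitrogen control rates, normalize to protein and report the variant as a fraction of wild type, with the spread between preparations. The dye assay alone cannot tell me whether the residue matters for catalysis or for cluster assembly, so I will leave that question open in the report.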